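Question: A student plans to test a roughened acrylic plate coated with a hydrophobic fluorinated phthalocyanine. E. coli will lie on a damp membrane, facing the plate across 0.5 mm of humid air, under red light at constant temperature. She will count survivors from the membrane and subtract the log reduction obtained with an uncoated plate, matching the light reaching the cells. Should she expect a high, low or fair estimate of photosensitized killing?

Model answer: The reference has a different surface from the test piece. If a reference causes losses of its own, subtracting them makes the treatment seem weaker. This happens in suspension, where rough acrylic removes cells, probably by adhesion, and a fluorinated coating can nearly eliminate that removal.

Such a loss requires the bacteria to reach the plate. Here they stay on the membrane, across an air gap, so neither plate can collect them. Singlet oxygen can cross a short distance in air, while losses from light, drying and recovery are common to both arrangements.

She should therefore expect a fair estimate, whether the kill is large or small. The uncoated plate is a suitable control, and she can subtract its log reduction as planned.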